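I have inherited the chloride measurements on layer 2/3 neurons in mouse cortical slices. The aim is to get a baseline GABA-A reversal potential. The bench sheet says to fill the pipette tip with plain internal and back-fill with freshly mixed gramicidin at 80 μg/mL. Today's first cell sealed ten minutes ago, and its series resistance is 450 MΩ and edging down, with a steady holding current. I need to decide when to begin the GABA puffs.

Would I drop this cell? In a living mouse, with warm, fresh gramicidin at this concentration right against the membrane, I would. Usable patches there open within about ten minutes, and those still above 100 MΩ reportedly never come good. But my tip holds plain internal, so the gramicidin has to diffuse down before it can form pores. A high reading this early is expected. I'll allow the usual 30–60 minutes for slices, keep watching the test pulse, and begin the puffs once resistance is low and stable.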